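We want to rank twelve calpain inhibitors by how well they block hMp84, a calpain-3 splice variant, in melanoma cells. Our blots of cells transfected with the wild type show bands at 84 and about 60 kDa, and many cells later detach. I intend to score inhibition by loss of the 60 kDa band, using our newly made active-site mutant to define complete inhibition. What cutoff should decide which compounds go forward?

A ranking based on that band could discard your best inhibitor. Even perfect inhibition removes only the cleavage that depends on hMp84. In melanoma cells, expect the mutant to resemble the wild type, with substantial 84 kDa protein and similar, perhaps lighter, fragments. Your scale could therefore have almost no range, and a compound that erases the band might be blocking another protease.

The evidence for this processing is qualitative and no other enzyme has been identified, so test the readout first. Blot vector, wild type and mutant at 24 hours, with attached and floating cells separate, and include direct denaturing lysates to check for breakdown during extraction. Calculate fragment signal divided by fragment plus full-length signal. If wild-type and mutant values overlap across replicates, no cutoff will work.

Rank instead by cleavage of a substrate that distinguishes the two constructs. Percent inhibition is 100 × (untreated wild type − treated wild type) / (untreated wild type − mutant). Use protection from detachment as supporting evidence, since the mutant largely spares cells despite being fragmented.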